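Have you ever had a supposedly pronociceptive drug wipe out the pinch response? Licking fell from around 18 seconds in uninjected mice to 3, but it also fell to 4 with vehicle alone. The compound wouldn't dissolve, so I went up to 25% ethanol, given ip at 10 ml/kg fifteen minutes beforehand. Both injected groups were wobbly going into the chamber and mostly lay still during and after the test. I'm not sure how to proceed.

Your vehicle is almost certainly responsible. That injection delivers about 2 g/kg ethanol, enough to cause ataxia, sedation and analgesia at fifteen minutes, so the drug's effect remains untested.

- Reformulate in 5% DMSO and 5% Tween 80 in saline, dissolving in DMSO first and adding saline last. Check for precipitation.
- If that fails, try 20% hydroxypropyl-beta-cyclodextrin, or an oral suspension in 0.5% methylcellulose if your protocol allows.
- Compare the new vehicle with saline in a few mice first. You want normal gait and locomotion, with licking near 18 seconds.

Simply waiting longer won't help much, since that much ethanol takes hours to clear. Once the vehicle passes, repeat blind in fresh mice, using a pinch mild enough to leave room for an increase.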